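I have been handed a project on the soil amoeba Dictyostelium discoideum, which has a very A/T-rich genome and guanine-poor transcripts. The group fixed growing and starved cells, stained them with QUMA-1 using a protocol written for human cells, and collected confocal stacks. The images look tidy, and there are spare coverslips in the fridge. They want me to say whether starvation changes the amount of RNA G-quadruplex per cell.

Most people would outline each amoeba, sum its fluorescence and call that RNA quadruplex signal. That assumes the dye is as RNA-selective here as in human cells. In fixed Plasmodium falciparum, another A/T-rich organism, much of the staining is nuclear and removable with DNase, perhaps because DNA quadruplexes outshine scarce RNA ones. The evidence is thin and may not extend to amoebae, but if it does, my totals would overstate the RNA signal. I need to find out what is glowing first.

1. For each condition, I will permeabilise parallel fixed coverslips and incubate them for one hour at 37°C with DNase at about 0.12 U/µl, RNases A and T1, both treatments, or buffer alone. Another will stay unstained.
2. I will stain with 1 µM QUMA-1 and DAPI, using DAPI to find nuclei and verify that the DNase worked.
3. I will measure nucleus and cytoplasm separately, comparing cells at matched stages so that DNA content does not skew the digests.
4. For each enzyme, I will estimate the sensitive fraction as (buffer-only − digested)/(buffer-only − unstained). Anything left after both treatments suggests nonspecific binding or incomplete digestion.
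5. I will compare growing and starved cells using only signal that RNase removes and DNase spares.

That last restriction matters most. Until I have the digests, the existing stacks show dye fluorescence of uncertain origin and cannot answer the abundance question.

If the group wants firmer evidence, I will propose rG4-seq on DNase-treated, polyadenylated RNA, looking for reverse transcriptase stalls in 150 mM potassium but not lithium, with any pyridostatin results kept separate. We could then compare purified wild-type and motif-disrupted RNAs in both salts. Those assays show only an ability to fold. Testing a role in starvation would take synonymous mutations in the motif, followed by protein and transcript measurements.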